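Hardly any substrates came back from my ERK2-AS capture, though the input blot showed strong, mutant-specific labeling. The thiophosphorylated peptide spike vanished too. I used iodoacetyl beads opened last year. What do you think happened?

My best bet is that the beads have gone off. Iodoacetyl groups deteriorate with light and prolonged wet storage, and losing the spike points to capture, release or cleanup.

Run the spike alone through old and new beads, checking input, flow-through and eluate by MS. Remember that the released phosphopeptide is about 16 Da lighter.

1. If only the old beads leave spike in the flow-through, replace them. Store the new ones dark at 4 °C.

2. If both capture and release it, something in your digest probably competes, usually DTT or mercaptoethanol. Desalt, then bind overnight in the dark in HEPES at pH 7 with 50% acetonitrile. Omit iodoacetamide, and keep PNBM to the blot aliquot, since both block thiophosphate.

3. If it binds but never returns, suspect release or cleanup. Make Oxone fresh at 1 mg/mL, treat for about ten minutes and desalt immediately. Check that the spike has no cysteine, which would hold it on the beads.

4. If neither binds it, check the buffer pH and the spike's mass, since thiophosphate can convert to ordinary phosphate. Avoid long exposure to acid.

If you kept the original flow-through, your substrates may still be there, so desalt it and recapture on fresh beads. Otherwise, confirm spike recovery from an unlabeled digest before committing another sample.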